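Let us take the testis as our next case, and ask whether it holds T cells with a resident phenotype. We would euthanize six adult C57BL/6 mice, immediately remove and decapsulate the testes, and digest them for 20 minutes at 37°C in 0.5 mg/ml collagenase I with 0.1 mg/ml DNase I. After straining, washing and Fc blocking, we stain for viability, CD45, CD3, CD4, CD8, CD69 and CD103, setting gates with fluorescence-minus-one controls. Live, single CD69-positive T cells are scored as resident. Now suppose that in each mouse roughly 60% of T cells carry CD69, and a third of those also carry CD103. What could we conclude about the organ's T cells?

We should first ask where the cells in our tube came from. We did not perfuse the mice, so some will have been in blood vessels when the testes were removed. Could these be masquerading as residents? To do so, they would have to be both numerous and CD69-positive. The testis holds little blood, and decapsulation removes much of its large surface vasculature. More decisively, only a few percent of blood T cells in a healthy mouse carry CD69, and very few carry it together with CD103. Blood therefore adds cells almost entirely to our negative gate. If, for illustration, a fifth of our T cells came from blood, the CD69-positive share among the rest would be roughly 75%. Contamination could lower our figure, but it could not have created it.

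Our handling is also suited to the question. Twenty minutes of mild digestion is too brief to induce CD69 on anything like this scale, and the viability stain, Fc block and fluorescence-minus-one controls give us credible gates. Finding the same pattern in all six mice tells us that it is no quirk of one animal.

Next we consider what the markers mean. CD69 opposes S1PR1, the receptor that T cells use to leave tissues, while CD103 forms part of an integrin that binds E-cadherin. Many resident cells, particularly CD4 cells, lack CD103, so we would expect to see it on only a subset. Proving that individual cells stay for months would take an experiment such as parabiosis, but our question was about phenotype, and these markers address it.

We can conclude that the adult mouse testis holds a substantial population of T cells with a resident phenotype. About 60% of the recovered T cells express CD69, comprising roughly 20% of the total that also express CD103 and 40% that do not.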